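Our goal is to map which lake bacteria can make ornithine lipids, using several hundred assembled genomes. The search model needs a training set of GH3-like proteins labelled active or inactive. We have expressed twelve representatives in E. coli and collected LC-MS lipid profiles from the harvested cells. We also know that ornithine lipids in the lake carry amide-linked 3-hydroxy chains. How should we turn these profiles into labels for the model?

Assay all twelve in supplemented crude lysate, with both plain and hydroxy fatty acids, before assigning labels. The reason follows from how a peak arises.

Product requires active enzyme, ATP, magnesium, ornithine and a suitable free fatty acid together. Expression supplies the enzyme but leaves the rest to the host, which keeps its acyl chains mostly in lipids and thioesters. Substrate shortage is an unproven explanation, but active enzymes can give blank cellular profiles. Labelling those inactive would teach your model to exclude real producers.

You must therefore supply the ingredients. Mix extract at pH 8 with 5–10 mM ATP, 10 mM MgCl₂, ornithine (1 mM is an untested start) and 10 mM fatty acid dispersed in Triton X-100. Incubate for 30–60 minutes at 30°C, then extract the lipids.

Peak size also depends on the acid offered. Using only 3-hydroxypalmitate could recreate the false negatives, so test palmitate separately, following [M−H]⁻ 369.312.

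Label a protein active when its product needs ATP, magnesium and fatty acid and is absent with empty vector. These conditions reflect one enzyme, so mark blanks as unresolved and check by native gene deletion where possible.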